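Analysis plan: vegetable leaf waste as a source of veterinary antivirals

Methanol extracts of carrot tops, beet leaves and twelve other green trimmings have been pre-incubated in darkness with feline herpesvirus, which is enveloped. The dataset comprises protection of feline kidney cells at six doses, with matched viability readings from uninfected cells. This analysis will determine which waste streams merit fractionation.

Ranking on protection alone could reward traces of pheophorbide A, a common chlorophyll derivative that can explain an extract's entire effect, even after dark incubation. We will quantify it by HPLC at 650 nm against a standard and fit the pure compound's protection curve, P, in our assay. At non-toxic doses where P is well below saturation, we will calculate excess = measured protection − P(dose × pigment mass fraction). Extracts exceeding 80% protection, with positive excess beyond combined measurement and prediction uncertainty, will advance. Because findings differ between laboratories, the analyst must check that the pigment is active here at the concentrations present.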